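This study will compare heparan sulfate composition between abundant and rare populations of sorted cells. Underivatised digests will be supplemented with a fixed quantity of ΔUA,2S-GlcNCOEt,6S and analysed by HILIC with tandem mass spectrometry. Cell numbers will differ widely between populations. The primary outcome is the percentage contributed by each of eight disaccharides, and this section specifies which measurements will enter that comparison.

Direct conversion of peak areas to percentages could create a false difference. The internal standard can contribute background to its closest relative, ΔUA,2S-GlcNAc,6S, inflating that share most in the rare populations. This analyte may therefore limit the comparison before the labile trisulfated species does.

1. Solvent blanks and replicate blanks with internal standard alone will precede all concentrated standards. All eight analytes will be monitored.
2. We will vary the spike to see whether background follows it, then use the smallest precisely measurable spike in every vial.
3. We will calculate R as summed analyte fragment area divided by internal standard area, fit R against amount, and inspect the uncorrected curve for a positive intercept.
4. Detection and quantification limits will be 3.3s/slope and 10s/slope, where s is the standard deviation of R in spiked blanks. Replicate low standards will verify them.
5. Amounts will equal (R_sample − R_blank)/slope. Signals indistinguishable from the spiked blank will be reported as not detected.

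Finally, we will dilute an abundant digest at constant spike. Any share that rises will be flagged as possible background.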